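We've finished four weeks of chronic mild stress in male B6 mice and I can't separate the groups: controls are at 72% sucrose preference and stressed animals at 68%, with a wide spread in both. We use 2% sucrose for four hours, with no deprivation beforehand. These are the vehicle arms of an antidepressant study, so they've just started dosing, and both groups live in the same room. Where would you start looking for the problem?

Start with the controls. B6 males should usually exceed 85% on 2% sucrose, so 72% suggests a disturbed baseline or a noisy measurement. I'd check these in order:

1. Dosing may be disturbing both groups. If controls were high before it began, that's your likely answer. Look at water and sucrose separately, because an unfamiliar intraperitoneal injection just before a short test can raise water intake, lowering preference with sucrose unchanged. That is less certain at 2% over four hours, so compare with your pre-dosing volumes. Allow one to two weeks of daily vehicle, until water intake on dosed days settles, use tunnel handling, and test before the day's dose. Check that the vehicle isn't irritating.
2. Intake may be too small to measure. Undeprived mice drink little in four daytime hours, so drips can dominate. Look at raw grams and run bottles on empty cages. Give two days of two-bottle practice, then test from lights off.
3. Controls may be sharing the stress through noise, odors and lighting changes. Suspect this if they drifted down over the four weeks. House them separately, or apply the stressors elsewhere, and handle controls first.

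The quickest next step is a 48-hour test with one mouse per cage, swapping sides at 24 hours and pausing stressors that interfere with drinking. If both groups approach 90%, try 1% sucrose, since 2% can mask a modest deficit.

If they still overlap, check weight gain, coat state and splash-test grooming. B6 mice are fairly resistant, and you may need another two to four weeks of stress before a drug effect is interpretable.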